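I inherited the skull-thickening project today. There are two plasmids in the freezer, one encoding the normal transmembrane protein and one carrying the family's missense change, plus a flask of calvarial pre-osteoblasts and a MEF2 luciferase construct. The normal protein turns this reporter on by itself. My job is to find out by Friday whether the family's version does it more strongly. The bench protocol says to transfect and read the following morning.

Both versions are active, so by morning both could have maxed out the response, and I could miss something like a threefold difference. Indirect signaling doesn't oblige me to wait overnight. I'll transfect at 8 a.m., with 100 ng each of effector and reporter per well in 24-well format, and lyse at 5 p.m. I'll divide each signal by that evening's empty-vector value, take mutant over normal, and blot matching wells for equal expression. Nine hours is only a lightly tested starting point. If neither clears background, I'll try somewhat later.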